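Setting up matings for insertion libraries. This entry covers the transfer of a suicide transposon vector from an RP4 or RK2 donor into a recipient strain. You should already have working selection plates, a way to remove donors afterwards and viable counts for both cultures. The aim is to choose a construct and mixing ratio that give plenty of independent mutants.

Ordinary suicide vectors confer no entry exclusion, so surplus donors can kill recipients through repeated mating.

1. Build trbK, with recipient-compatible expression signals, into the transposon. It protects only when expressed in the receiving cell.
2. Mate with and without it at equal numbers and tenfold donor excess, using identical recipient inputs and times, because protection is not established for every species.
3. Divide viable recipients by those in a donor-free control to expose killing.
4. Adopt the condition yielding most edited cells per mating, as percentages of survivors overlook the dead.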